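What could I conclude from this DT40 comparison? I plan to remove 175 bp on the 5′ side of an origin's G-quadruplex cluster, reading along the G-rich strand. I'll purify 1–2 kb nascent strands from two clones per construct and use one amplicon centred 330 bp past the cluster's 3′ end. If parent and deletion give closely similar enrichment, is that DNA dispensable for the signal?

**Best answer:** A length change combined with shared primers can mean that you are sampling different places, allowing a better vantage point to hide a real loss. For that to happen, the edit must move the measuring point relative to its landmark.

Deleting between the motifs and the amplicon does this. Less than 200 bp can change the signal about twofold, however long the strands seem, and separate primers are then needed to match distances.

Your deletion is upstream, however, and your amplicon is downstream. It remains 330 bp from the cluster in both constructs. Keep the shared pair, with your usual genomic DNA calibration and endogenous reference. If the clones agree, report that the segment is dispensable for this signal, within your assay's precision.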